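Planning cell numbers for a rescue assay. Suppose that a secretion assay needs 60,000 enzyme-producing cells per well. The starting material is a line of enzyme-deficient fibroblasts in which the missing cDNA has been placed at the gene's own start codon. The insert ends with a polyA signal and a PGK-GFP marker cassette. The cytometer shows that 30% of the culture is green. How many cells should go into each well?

Such a percentage arises when PGK drives GFP in cells carrying the donor. The enzyme comes from a different transcript, started by the native promoter. A nearby internal promoter may suppress that transcript even across a polyA signal. The tempting answer of 200,000 cells could therefore supply almost no enzyme.

The correct formula is cells to plate = expressing cells required / measured protein-positive fraction.

Obtain the denominator by staining for the enzyme, with healthy, unedited and donor-only controls. Subtract background and check that positive cells are about as bright as healthy ones. The green fraction may be substituted only when the protein-positive fraction divided by it is close to one.

If enzyme is scarce, test integration by junction PCR with one primer outside the homology arm. When correct inserts are common but silent, neither sorting nor heavier plating helps. Remove PGK and the intervening polyA, delete the cDNA's stop codon, join GFP through P2A, and measure again.

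This failure is thinly documented and does not affect every locus, which is why staining precedes the arithmetic.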